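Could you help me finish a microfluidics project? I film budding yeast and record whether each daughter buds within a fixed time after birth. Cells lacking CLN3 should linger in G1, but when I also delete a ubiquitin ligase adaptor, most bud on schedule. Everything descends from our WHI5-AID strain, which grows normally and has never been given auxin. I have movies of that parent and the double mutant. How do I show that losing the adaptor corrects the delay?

First establish whether the delay is still there in your background. A degron can lower its protein about tenfold without auxin or TIR1. Whi5 is the inhibitor that Cln3 helps overcome, so a shortage could matter modestly in the parent and greatly in cln3Δ. Common ancestry does not remove that difference.

1. Count WHI5-AID as a third mutation in your double mutant.

2. Measure Whi5 in tagged and untagged cells without auxin, at matched cell cycle stages. Use an antibody to Whi5, because one against the tag cannot see your reference.

3. Film tagged cln3Δ and the untagged double mutant first, as these are the most informative. Then complete the set of wild type, each single mutant and the double mutant, with and without the tag. Keep the same time cutoff throughout.

4. For each background, calculate the adaptor effect as the fraction budding on time in the double mutant minus that in cln3Δ. Take uncertainty from independent cultures, since cells in one chamber are not independent replicates.

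5. Credit the adaptor deletion if rescue survives with untagged Whi5. If tagged cln3Δ already buds earlier than untagged cln3Δ, the tag is a suppressor. If only the combination works, report it as joint.

6. If Whi5 is low, restore its normal level, which should bring back the delay. Alternatively, lower untagged Whi5 with a weaker promoter, which should mimic the tag.

Should the untagged double mutant remain slow, the adaptor may still be involved. Its loss could stabilize other substrates that delay budding by another route. If you can identify that route, disable it and test again.

The tenfold figure rests on one protein and does not predict yours. If Whi5 levels and mutant timing match the untagged controls, interpret the cross as usual.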